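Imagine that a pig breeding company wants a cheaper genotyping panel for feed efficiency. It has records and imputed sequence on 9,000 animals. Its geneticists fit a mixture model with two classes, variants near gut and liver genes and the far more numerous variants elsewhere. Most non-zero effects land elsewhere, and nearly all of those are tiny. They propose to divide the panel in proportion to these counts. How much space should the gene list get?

Before dividing anything, we need to know whether those counts locate the causal variants. A weak effect is fitted almost equally well by any SNP in strong linkage disequilibrium with it, and most such substitutes belong to the bigger class. With a few thousand causal variants, all annotated, BayesRC may put a few hundred effects outside, or a few thousand. The company could be reserving most of its panel for substitutes.

So we simulate phenotypes on these pigs' genotypes, keeping the real heritability, sample size and classes. We begin with every causal variant inside the list, then move increasing fractions outside. We refit replicates of each scenario and keep every scenario that reproduces the real counts by class and effect size.

If the all-inside scenario survives, the counts give no grounds for reserving outside space, although they do not prove the list complete. If only scenarios with outside causes survive, broader coverage has support.

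Finally, we design candidate panels for the surviving scenarios and compare their accuracy in validation animals, including a model without classes as the baseline.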